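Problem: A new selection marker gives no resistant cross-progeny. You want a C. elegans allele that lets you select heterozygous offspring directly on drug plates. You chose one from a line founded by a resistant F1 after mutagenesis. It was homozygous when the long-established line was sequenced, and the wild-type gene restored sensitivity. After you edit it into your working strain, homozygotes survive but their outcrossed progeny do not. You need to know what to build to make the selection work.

Possible cause: You may have copied half of the founder's genotype. Two recessive loss-of-function alleles can protect a double heterozygote. During propagation, the one that suffices when homozygous becomes fixed, while a partner in an essential gene drops out. Neither late sequencing nor rescue reveals that loss.

Remedy: Explain the founder before redesigning the marker.

1. Sequence the oldest unbackcrossed stock and its parent. Include heterozygous coding and splice variants, even those with low read support or in essential genes, and keep those absent from later stocks.

2. Map, then test each remaining candidate by RNAi in wild type on drug. A negative knockdown does not clear a gene.

3. Cross candidate alleles to your edited strain. At the original dose, look among many animals for survival of double heterozygotes and failure of both singles.

4. Hold lethal or sterile partners over a balancer, and verify thawed stocks.

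Support for this explanation is limited, so wait for the cross results. If both alleles are required, only offspring inheriting both will be selectable, and they may be sickly. An established dominant marker would probably serve you better.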